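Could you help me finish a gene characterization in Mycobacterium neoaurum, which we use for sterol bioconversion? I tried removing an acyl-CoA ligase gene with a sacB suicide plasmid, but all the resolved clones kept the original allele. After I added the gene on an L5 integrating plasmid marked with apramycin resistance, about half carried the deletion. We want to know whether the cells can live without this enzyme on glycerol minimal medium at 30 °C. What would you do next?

I would try to replace that integrated plasmid with an empty one. Your screen required a mutant to arise, hold its own among wild-type cells and withstand sucrose. The added gene might help with any of those while being unnecessary on glycerol.

1. Choose a confirmed deletion clone whose sole intact ligase gene is at attB.
2. Electroporate one aliquot with an empty kanamycin L5 vector, and another with the same mass of that vector containing the gene. This control shows whether exchange works in your species.
3. Plate on glycerol minimal agar at 30 °C with kanamycin only, allowing extra time for small colonies.
4. Keep apramycin-sensitive clones, since doubly resistant ones probably still have the gene. Verify candidate nulls by PCR and Southern blot.
5. Divide verified replacements by micrograms of DNA for each vector.

Roughly equal yields mean the enzyme is dispensable there, and you now own the knockout. If only the control exchanges, essentiality is well supported. Sequence any very rare nulls for suppressors. Should neither plasmid exchange, turn to regulated depletion.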